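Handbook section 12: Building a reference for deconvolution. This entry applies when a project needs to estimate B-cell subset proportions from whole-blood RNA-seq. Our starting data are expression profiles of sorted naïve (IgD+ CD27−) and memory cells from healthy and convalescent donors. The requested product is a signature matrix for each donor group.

1. Reconstruct each donor's receptors and count mutations, because hidden memory cells distort naïve signatures and restaining cannot expose them. Expect essentially unmutated IgM/IgD.
2. Measure contamination locally, because reports conflict. It can approach one third under CITE-seq gating, while fluorescence sorts look inexplicably cleaner.
3. Compare groups, because contamination can track disease. If it does, rebuild the matrices without the affected samples and compare estimates.
4. Reserve CD20/CD21/CD24 gates for proven contamination, because they cost cells, lack bench validation and can leave confounding.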